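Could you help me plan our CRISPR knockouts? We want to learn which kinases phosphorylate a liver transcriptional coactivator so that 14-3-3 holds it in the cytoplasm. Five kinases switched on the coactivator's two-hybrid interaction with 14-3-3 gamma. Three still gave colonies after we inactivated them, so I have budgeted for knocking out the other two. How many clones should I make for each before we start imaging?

Settle the gene list before counting clones, because those three remain undetermined. A kinase can hold bait and prey together and also phosphorylate the bait, and bridging alone may sustain yeast growth.

Express the coactivator in mammalian cells with each of the five kinases, comparing active, dead and empty vector, with kinase levels matched. Measure phosphoprotein stain per total immunoprecipitated coactivator, and capture on recombinant 14-3-3 relative to input. Budget knockouts for kinases whose active form reproducibly lifts both above both controls. Otherwise, your imaging could omit the regulator you are seeking.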